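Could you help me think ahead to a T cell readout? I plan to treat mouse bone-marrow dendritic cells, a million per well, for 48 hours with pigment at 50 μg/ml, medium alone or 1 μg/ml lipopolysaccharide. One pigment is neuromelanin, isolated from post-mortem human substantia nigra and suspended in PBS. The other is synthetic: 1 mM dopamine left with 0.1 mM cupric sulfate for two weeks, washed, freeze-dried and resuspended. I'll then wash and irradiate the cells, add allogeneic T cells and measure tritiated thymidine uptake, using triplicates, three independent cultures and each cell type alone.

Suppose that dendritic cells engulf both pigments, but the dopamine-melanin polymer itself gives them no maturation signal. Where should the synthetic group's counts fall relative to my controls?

Thymidine uptake here reflects T cells dividing in response to foreign MHC. Even untreated dendritic cells drive some proliferation, and maturation increases it by raising MHC and costimulatory molecules. Engulfing an inert particle does little to either.

Endotoxin carried on the pigment could mature the cells, but that would take very roughly nanograms per milligram. This is unlikely for a washed polymer made from dopamine and copper salt with clean water and vessels, and anything in the brain preparation stays in its own wells.

Your synthetic group's counts should therefore sit close to the medium control, below the lipopolysaccharide group, and well above T cells or irradiated dendritic cells alone.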